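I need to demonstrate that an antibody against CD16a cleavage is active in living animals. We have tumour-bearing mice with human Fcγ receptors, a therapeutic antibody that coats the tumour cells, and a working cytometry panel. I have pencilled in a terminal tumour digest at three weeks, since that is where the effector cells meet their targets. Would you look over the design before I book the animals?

Add a bleed and make circulating NK cells your primary endpoint. NK cells and macrophages in a digest can carry less CD16a under a combination that works, probably because cleavage is only one of several controls on surface levels there.

1. Assign about 7–10 mice each to isotype, coating antibody and the combination, ideally with a blocker-only group too.
2. Draw anticoagulated blood on day 21, lyse the erythrocytes and stain cold without delay. Your anti-human CD16 clone must not compete with the blocker.
3. Select live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells. Never define NK cells by CD16.
4. Report the percentage of NK cells that are CD16a⁺, with the threshold set on a fluorescence-minus-one tube.
5. Establish that the coating antibody causes a drop from isotype, then test whether the combination exceeds the coating antibody alone.

Blood monocytes may lose nothing, leaving nothing to rescue. Run a pilot as well, because the blood–tumour contrast has little replication, and some partner antibodies do not produce the initial drop that cetuximab does.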